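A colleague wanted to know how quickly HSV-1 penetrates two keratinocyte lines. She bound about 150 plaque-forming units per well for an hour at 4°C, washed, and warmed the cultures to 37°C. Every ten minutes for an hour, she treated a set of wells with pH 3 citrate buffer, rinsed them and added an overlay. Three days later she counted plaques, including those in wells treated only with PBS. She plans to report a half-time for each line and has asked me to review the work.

These counts arise because acid inactivates virus still exposed at the cell surface. A particle that got inside before the treatment survives and can form a plaque, so each count records how much entry had occurred by that minute.

Cold binding followed by warming to 37°C does deserve scrutiny when pooled cells are meant to represent one stage of viral gene expression. Cells begin expressing over a span of hours, apparently in large part because of variation after the genome reaches the nucleus. For that work, I would suggest shifting to 39°C and using a multiplicity of about 20.

Her readout, however, is acid-resistant plaques counted three days later. The acid fixes the outcome at the moment it is applied, and a genome that starts transcription an hour late still gives one plaque. Variation inside the nucleus therefore does not blur her curve. A multiplicity of 20 would leave no separate plaques to count, and extra heat could change the entry rate she wants to measure.

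Her design is right, and she can finish in the usual way.

1. Confirm that the monolayers are intact and the plaques distinct, since acid damage would lower the counts.
2. Divide each count by the mean PBS count for the same line and experiment. This allows for differences in how readily the lines form plaques.
3. Check that acid applied before warming leaves almost no plaques, adding this control if it is missing.
4. Plot the protected fraction against minutes at 37°C, and extend the series if it has not leveled off.
5. Interpolate the time at which each curve reaches half its plateau.
6. Compare the half-times across independent experiments, and report their uncertainty along with the plateaus.

She can read a reproducible difference as a difference in how quickly bound infectious virus gets inside the two lines.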